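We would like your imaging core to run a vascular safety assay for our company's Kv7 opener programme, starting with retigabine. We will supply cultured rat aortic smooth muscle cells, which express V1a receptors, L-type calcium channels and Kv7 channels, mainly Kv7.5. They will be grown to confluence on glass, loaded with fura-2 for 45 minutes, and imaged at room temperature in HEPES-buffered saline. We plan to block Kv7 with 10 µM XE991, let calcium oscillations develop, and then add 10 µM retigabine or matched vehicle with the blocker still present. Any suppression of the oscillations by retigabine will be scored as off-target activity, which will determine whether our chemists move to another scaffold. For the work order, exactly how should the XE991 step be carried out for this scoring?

Suppression is off-target only if XE991 leaves no Kv7 current for retigabine to enhance. Although 10 µM is customary, Kv7.5 is relatively insensitive, with half-block on brief exposure often requiring tens of micromolar. Reports disagree, however, on how much retigabine-responsive Kv7.5 current persists at 10 µM. Native channels may be more sensitive, but nothing stated establishes that here.

The appearance of oscillations would not prove complete block, because losing only part of the potassium conductance can bring these cells to threshold. Retigabine could then open the remaining channels and silence the cells through its intended target. Matched vehicle controls for rundown and dye loss, but cannot distinguish this from calcium channel inhibition.

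Raising XE991 to 100 µM risks blocking other potassium channels without guaranteeing full Kv7 block. Longer exposure should help, since XE991 favours activated channels, but resting cells at room temperature may accumulate block slowly. Keeping it present prevents washout without settling completeness. There is therefore a real risk of abandoning a scaffold for on-target activity.

The work order should specify 10 µM XE991 for at least 20 minutes, followed by five minutes of stable oscillations and then retigabine or vehicle, with XE991 and solvent held constant. These timings are starting values, and scoring should depend on one qualification experiment. In sister cultures, perforated-patch recording should show that retigabine increases Kv7 current without blocker, but recruits none near resting and threshold voltages after this exact exposure. Strong depolarising pulses should be avoided beforehand, since they could deepen block beyond that achieved during imaging.

Some retigabine-responsive current seems more likely than not to survive, although confidence is only moderate. Unless the recording excludes it, suppression should be reported as mechanism unresolved and should not trigger a scaffold change.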